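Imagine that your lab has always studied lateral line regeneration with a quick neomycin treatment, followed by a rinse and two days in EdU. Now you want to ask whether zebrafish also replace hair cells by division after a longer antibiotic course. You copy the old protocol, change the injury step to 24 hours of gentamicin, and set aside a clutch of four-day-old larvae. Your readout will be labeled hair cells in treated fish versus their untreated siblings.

One more line of that protocol has to change: EdU now belongs in the same dish as the antibiotic. The fish starts repairing as soon as hair cells die. With quick neomycin, the busiest period of division, about 12 to 21 hours later, came after your rinse. With a day of gentamicin, it probably comes before. DNA that has already been copied won't pick up label, while your controls keep adding labeled cells as they grow. A severalfold difference can vanish.

Here is what you write instead. Incubate for 24 hours in 200 µM gentamicin plus 500 µM EdU, leaving out the gentamicin for controls. Wash, fix a few from each dish, and give the others 48 hours in ordinary medium. Then stain and count EdU-positive, otoferlin-positive cells in the same neuromasts of each fish. Those you fixed early provide the baseline for how many hair cells returned.

Treat this as a sensible default with little direct evidence behind it. To see when your own larvae divide, try an early pulse, a late pulse and one covering both.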